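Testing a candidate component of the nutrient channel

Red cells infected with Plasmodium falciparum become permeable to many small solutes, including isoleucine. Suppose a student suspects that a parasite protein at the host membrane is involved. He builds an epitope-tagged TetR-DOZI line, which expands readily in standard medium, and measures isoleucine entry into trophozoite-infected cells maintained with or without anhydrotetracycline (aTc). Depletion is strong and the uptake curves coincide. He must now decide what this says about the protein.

Compare both cultures with the unmodified parent before drawing any conclusion. Supplying aTc does not guarantee normal function, since translation may recover only partly and the tag or selection may reduce transport. Coinciding curves can thus come from two defective cultures. Ready growth offers little reassurance, as standard medium contains enough nutrients to mask the loss of more than half of normal permeability.

Measure initial uptake per infected cell in parent and engineered line, at matched stages and under both aTc conditions. The baseline ratio, B, is engineered over parental uptake with aTc present. The withdrawal ratio, W, is the engineered line's uptake without aTc over its uptake with aTc. Their product estimates the proportion of normal activity retained, as long as aTc does not alter the parent. State confidence intervals for all three.

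The student has so far measured only W. If B is also near one, transport tolerates the depletion. If B is low, the line was compromised from the outset, and normal protein levels may well be necessary. Either flat result calls for a knockout, made inducible if the gene is essential.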